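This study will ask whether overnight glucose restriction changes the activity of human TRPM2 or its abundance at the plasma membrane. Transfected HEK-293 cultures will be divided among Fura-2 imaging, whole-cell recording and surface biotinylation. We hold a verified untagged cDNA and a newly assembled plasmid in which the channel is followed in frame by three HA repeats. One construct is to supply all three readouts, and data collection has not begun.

**Construct.** We will first introduce a stop codon directly after the first HA repeat and confirm it by sequencing. The existing fusion is unsuitable because three C-terminal copies nearly silence the H2O2 response and sharply depress ADP-ribose currents, leaving little activity for glucose restriction to alter. Surface labeling cannot qualify a construct, since the impaired channel is still delivered to the membrane. A single copy recovers much of the lost function.

**Qualification.** Because equivalence to the native channel has not been established, single-HA, untagged and mock groups will be run in parallel in normal medium. Endpoints will be the Fura-2 ratio change after 10 mM H2O2 and current density, calculated as peak current divided by capacitance. Pipettes will contain 0.2 or 0.6 mM ADP-ribose with 1 µM free calcium. We will separately verify detection of single HA in the biotinylated fraction, increasing protein loading if necessary.

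**Decision rule.** Weak tagged responses despite surface expression will be treated as possible tag interference and resolved before proceeding. Otherwise, we will compare glucose conditions using the single-HA construct, with independent transfections as replicates.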